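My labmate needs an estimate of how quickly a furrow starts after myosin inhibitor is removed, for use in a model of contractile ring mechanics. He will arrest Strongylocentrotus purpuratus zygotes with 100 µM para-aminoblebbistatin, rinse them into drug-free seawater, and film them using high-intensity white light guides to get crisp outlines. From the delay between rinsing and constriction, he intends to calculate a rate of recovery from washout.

The calculation credits all recovery to rinsing, yet the filming could release the embryos by itself. With no washout at all, they begin to constrict under 5–7 minutes of intense white fiber-optic light and can finish cleavage. His fitted rate could therefore mix two routes out of arrest.

The essential addition is a pair of samples that remain in the drug. He should draw both from a light-protected stock, film one exactly as planned, and leave the other in darkness. Their temperatures must match, with a check for lamp warming, because heat and drug inactivation both remain possible causes. After solvent controls divide, he should score the pair together for pronounced furrowing or division, disregarding slight constriction.

Should both escape, the dose, dissolution and timing need attention. Should only the filmed sample escape, he can try cooler, weaker illumination and test again, meanwhile following recovery in a fresh, unexposed aliquot at each time point. He should fit the movies only if unrinsed embryos stay blocked through the same filming.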